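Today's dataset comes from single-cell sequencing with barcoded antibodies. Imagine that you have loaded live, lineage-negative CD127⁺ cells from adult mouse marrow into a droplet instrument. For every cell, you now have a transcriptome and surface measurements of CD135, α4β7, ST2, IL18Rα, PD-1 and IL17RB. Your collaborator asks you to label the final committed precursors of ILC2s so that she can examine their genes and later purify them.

You might start by filtering for α4β7-rich cells, since that is how we usually recognise these progenitors. But a software filter loses cells just as a sorter gate does. As IL17RB rises, α4β7 sinks, and you would delete much of what she asked for. Keep every α4β7 value.

Remove doublets and establish the background for each antibody. Now find the cells that lack CD135 and ST2 but carry IL18Rα. Yes, you want IL18Rα present. It stays on throughout commitment and goes away only in cells that already have ST2. Among those you have kept, label the PD-1-negative, IL17RB-positive cells as late precursors.

Only then should you look at α4β7. Expect less of it there than on the uncommitted cells, which have PD-1 without IL17RB.

Treat your label as provisional, because this ordering has limited support and sequencing cannot prove fate. Your collaborator can test it by sorting Lin⁻ CD127⁺ CD135⁻ ST2⁻ IL18Rα⁺ PD-1⁻ IL17RB⁺ cells, again ignoring α4β7, and growing them as individual clones.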